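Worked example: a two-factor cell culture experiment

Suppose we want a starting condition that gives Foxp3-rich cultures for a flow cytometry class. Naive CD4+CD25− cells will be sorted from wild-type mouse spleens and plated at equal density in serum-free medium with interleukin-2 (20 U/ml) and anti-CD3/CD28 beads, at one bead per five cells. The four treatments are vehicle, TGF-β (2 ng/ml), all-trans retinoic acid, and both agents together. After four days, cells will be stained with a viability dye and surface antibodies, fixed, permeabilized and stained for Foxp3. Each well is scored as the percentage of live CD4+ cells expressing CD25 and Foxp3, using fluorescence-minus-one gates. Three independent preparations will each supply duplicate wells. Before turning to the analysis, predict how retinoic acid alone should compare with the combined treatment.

Retinoic acid mainly amplifies Foxp3 induction driven by TGF-β and does little without that signal. If this experiment misleadingly showed it working alone, the likeliest hidden cause would be an unplanned source of TGF-β, which staining controls could not reveal. Serum is the usual source, and your medium has none. Activated T cells make some themselves, but mostly in latent form, and the active amount would need to approach a substantial fraction of your 2 ng/ml to close the gap. That is unlikely in sorted naive cultures.

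Another route would be existing regulatory cells slipping through the sort, since some Foxp3-positive cells lack CD25. They should make up only a few percent at most, and would have to outgrow the activated conventional cells many times over in four days to dominate. They are more likely to supply a small background, also visible with vehicle. Activation will turn on CD25 widely, but your score also requires Foxp3, which mouse conventional T cells do not appreciably express from activation alone.

Retinoic acid alone should therefore give far fewer CD25+Foxp3+ cells than the combination, staying near vehicle at roughly a few percent or less. TGF-β alone should give a substantial population, and both together should give the most, plausibly half or more of live CD4+ cells, although the exact yield depends on activation at this modest bead ratio and on the retinoic acid dose. Use the combined treatment as the starting condition for the class.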